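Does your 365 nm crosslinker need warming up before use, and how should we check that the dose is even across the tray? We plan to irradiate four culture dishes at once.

If your unit has fluorescent tubes, warm it up for about five minutes just before use, because output changes as they heat. LEDs need little or no warming. Use energy mode if available, but remember that the built-in sensor reads only one spot.

To check evenness, put a UVA radiometer at dish height and read the centre and all four dish positions. Agreement within about 10% is fine. Irradiance in mW/cm² multiplied by seconds gives mJ/cm², so 5 mW/cm² for 30 seconds delivers 150 mJ/cm², a usual starting dose for 4SU-labelled mammalian monolayers. Without a meter, briefly expose cyanotype paper across the tray. Aim for a pale blue, since saturated paper looks even regardless.

The edges and tube ends are usually weakest, so group the dishes centrally. If positions still differ, swap and rotate the dishes halfway through, or irradiate two at a time. A weak stripe suggests a failing tube, in which case replace the set.

For adherent cells, remove the lids and medium, rinse with cold PBS, and irradiate on a level metal plate over ice. Measure with that setup in place, since raising the dishes changes the dose, and keep the sensor uncovered. Vary which condition sits where between replicates, so that position can't masquerade as a treatment effect.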